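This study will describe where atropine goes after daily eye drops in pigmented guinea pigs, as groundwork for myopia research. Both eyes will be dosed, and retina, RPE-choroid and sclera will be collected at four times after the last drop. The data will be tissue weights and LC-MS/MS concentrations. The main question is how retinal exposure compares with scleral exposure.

Eyes will be briefly fixed before any layers are separated. Atropine binds melanin, so even slight RPE-choroid carryover could pass for retinal exposure. In pigmented rats, fixation leaves the retina nearly free of that tissue, and we will start from the rat conditions: 90 minutes in 10% neutral buffered formalin at room temperature, with the 2 mL volume increased for the larger globe. Pigment flecks will be picked from the lifted retina, and heavily contaminated fragments will be excluded.

Fixation itself can reduce readings by an amount that depends on drug and pigmentation. About three dosed guinea pigs will therefore each supply one fixed and one fresh eye. We will calculate fixed-to-fresh ratios for the weight and atropine content of the undivided posterior segment, and measure atropine in the fixative. Higher weight will indicate swelling, and lower content will indicate loss. These ratios can miss changes limited to retina, so they will accompany retinal values reported as approximate.

Sclera is expected to retain pigment. We will therefore not interpret a scleral excess over retina as preferential scleral delivery.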